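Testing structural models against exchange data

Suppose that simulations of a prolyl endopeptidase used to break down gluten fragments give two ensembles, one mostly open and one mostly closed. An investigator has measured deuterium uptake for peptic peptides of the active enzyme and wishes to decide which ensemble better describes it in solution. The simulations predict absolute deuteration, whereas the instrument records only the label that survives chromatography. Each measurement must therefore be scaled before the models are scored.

Scaling requires a fully deuterated control, but simply soaking this enzyme in deuterated 6 M guanidine risks self-cleavage, even though it prefers short substrates. Peptides bearing its target residues may disappear, including those that distinguish the models. Prepare two controls, one saturated with active-site inhibitor before unfolding and one without. The first supplies maximum masses for vulnerable peptides. The second supplies the catalytic peptide, if it survives, which a covalent inhibitor can mask. Because support is limited to one enzyme, check whether inhibition restores peptides missing relative to the undeuterated reference before scoring either ensemble.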